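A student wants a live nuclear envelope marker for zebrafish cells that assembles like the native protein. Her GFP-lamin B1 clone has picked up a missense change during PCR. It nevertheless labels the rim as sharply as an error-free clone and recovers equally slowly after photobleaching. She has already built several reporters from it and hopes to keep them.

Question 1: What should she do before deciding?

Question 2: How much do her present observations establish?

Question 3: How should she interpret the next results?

**Answer 1:** Test both clones with and without farnesylation. Changing the CaaX cysteine to serine supplies the two additional constructs. She should express all four comparably in one cell line, score localization in about 200 cells each at 24 and 48 hours, and bleach each compartment separately. The mobile fraction is (plateau − postbleach)/(prebleach − postbleach).

**Answer 2:** They establish only that no difference was detected while the lipid anchor was present. A membrane-tethered lamin can sit at the rim and exchange slowly despite assembling badly. Both observations could therefore be reassuring for the same wrong reason. This effect has little direct evidence behind it, and she must check whether it occurs in fish.

**Answer 3:** The reference for the unanchored mutant is the unanchored error-free clone, whose own rim will probably be weaker. Greater mobility in the same compartment suggests a hidden assembly defect, while extra cytoplasmic signal may mean impaired import or retention. Either would justify repairing her reporters. Agreement in both backgrounds supports keeping them, although endogenous lamins could still cover a defect.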